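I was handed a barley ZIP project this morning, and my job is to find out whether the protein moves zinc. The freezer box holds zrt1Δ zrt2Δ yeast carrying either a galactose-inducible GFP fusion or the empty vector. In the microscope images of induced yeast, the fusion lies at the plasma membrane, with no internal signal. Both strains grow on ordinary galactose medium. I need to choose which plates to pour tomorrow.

The protein sits at the plasma membrane, so it would draw zinc from the medium. If it were an ER or Golgi ZIP that slowed growth on induction, I would suspect excess cytosolic zinc released from those compartments and try rescue with TPEN. That does not apply here, and ordinary low-zinc complementation is the right test. I will spot matched dilutions of both strains on galactose plates made zinc-limiting with EDTA, alongside a zinc-replete plate. Better growth than the vector under limitation will support zinc uptake.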